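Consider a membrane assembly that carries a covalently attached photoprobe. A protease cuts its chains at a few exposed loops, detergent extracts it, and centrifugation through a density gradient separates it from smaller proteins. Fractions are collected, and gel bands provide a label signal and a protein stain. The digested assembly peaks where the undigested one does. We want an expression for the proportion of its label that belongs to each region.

Let region i carry specific label Lᵢ, and let T be the sum over all target regions. The desired share is Lᵢ/T.

After cleavage, only noncovalent contacts may be holding a region in place. Suppose that regions carrying a fraction m of the mass and f of the label detach in detergent. The peak keeps (1 − f)T, so a retained region has an apparent share pᵢ = Lᵢ/[(1 − f)T]. Hence its true share is pᵢ(1 − f), while detached regions appear to have none.

At constant shape and density, relative sedimentation is (1 − m)^(2/3). This expression does not contain f. A domain with a twentieth of the mass and half the label would slow the assembly by about 3% on leaving, yet double every remaining share. Peak position therefore cannot establish T, which must be measured across the tube.

To do so, run matched gradients of undigested material and of digests labeled with and without excess competitor. Record label and stain on gels of all fractions and the pellet. Because other ligand-binding proteins also give competable bands, admit a band to T only after sequencing or mass spectrometry assigns it to the target.

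If Aᵢⱼ and Bᵢⱼ are its signals in fraction j without and with competitor, and qⱼ is the proportion loaded, then Lᵢ = Σⱼ(Aᵢⱼ − Bᵢⱼ)/qⱼ. Labeling per unit mass is instead A/stain minus B/stain, each using its own lane's stain, wherever the fragment sediments. With f unmeasured, report only label recovered in the peak.

Two checks follow. T should match the specific label in undigested target. Also, purified target that is labeled, digested and loaded directly should show no labeled bands absent from the peak, unless pieces detached or purification changed labeling or cleavage. These checks matter because detachment is sparsely documented and detergent's role is unproven.

Lastly, align labeled and unlabeled fragments, combining precursors with products. Unlabeled overlaps restrict the location, within the error of gel-estimated ends. Since Lᵢ includes crosslinking efficiency, it yields neither affinity nor site count, and remote regions may border one pocket.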